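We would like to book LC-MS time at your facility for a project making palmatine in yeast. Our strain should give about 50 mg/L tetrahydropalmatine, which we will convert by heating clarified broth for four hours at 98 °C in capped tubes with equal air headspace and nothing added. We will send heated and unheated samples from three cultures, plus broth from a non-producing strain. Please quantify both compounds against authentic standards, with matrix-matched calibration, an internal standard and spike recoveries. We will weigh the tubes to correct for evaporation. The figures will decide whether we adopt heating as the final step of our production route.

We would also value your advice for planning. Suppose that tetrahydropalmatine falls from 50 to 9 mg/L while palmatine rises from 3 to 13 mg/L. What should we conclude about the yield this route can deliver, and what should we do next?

The two compounds have almost the same molecular mass, provided palmatine is reported as the cation, so I can compare your figures directly. You would have lost 41 mg/L of substrate and gained 10 mg/L of product. That is a 20% yield at four hours, with about 31 mg/L unaccounted for. If the remaining substrate behaved the same way, you would reach only about 24%.

I doubt that measurement could explain so large a gap. Weighing covers evaporation, while your calibration and spike recoveries cover ion suppression. Nor should the reaction itself exhaust the oxygen. The substrate is about 0.14 mM, and an equal volume of air supplies roughly 9 mmol per litre of broth, at least thirty times what is needed. Other broth components could compete for it, but a shortage would mainly stall the oxidation, and I would still need to find the missing material.

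That matters because the conversion removes four electrons and is expected to pass through a partly oxidised dihydro or iminium form, which an assay for your two compounds would miss. If most of the 31 mg/L is waiting there, further oxidation could bring the yield to 80% or so. If it has become side products, or palmatine is being destroyed as it forms, longer heating may gain little. A single endpoint cannot separate these cases, and I would not bet heavily on either.

I would therefore conclude confidently that this treatment gives about 20%, while the yield the route can deliver remains unknown. Before accepting or rejecting it, run a time course with separate capped tubes at zero, one, two, four, eight and twenty-four hours. Alongside the quantification, we would collect full scans and look for the intermediate near m/z 354, separated chromatographically from palmatine and its isotope signal. Without a standard, that will show a trend only. Also heat palmatine in your non-producer broth to see whether the product survives.

If the intermediate falls while palmatine keeps rising after the substrate has largely gone, heating is worth developing. If palmatine levels off low with no intermediate left, I would move to another oxidation method.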